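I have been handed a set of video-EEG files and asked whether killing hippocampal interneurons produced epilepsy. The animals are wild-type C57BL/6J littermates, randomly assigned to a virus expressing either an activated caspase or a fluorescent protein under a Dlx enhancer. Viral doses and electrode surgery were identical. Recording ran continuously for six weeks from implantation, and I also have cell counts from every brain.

My first question is whether the groups differ in anything besides treatment. They would if a driver allele determined which mice lost cells. Vgat-FlpO heterozygotes, for instance, can seize after injection and implantation without any ablation, although how widely this occurs is uncertain. Comparing them with noncarriers mixes susceptibility with cell loss, and I would then need unablated carriers and a pre-ablation baseline.

These mice are all wild type, however, and the enhancer in the virus does the targeting. There is no insertion to make one group more susceptible. Assignment was random, and both groups had the same surgery, so the fluorescent-protein group is the right control.

I will go ahead with the ordinary comparison. I will score seizures blind to treatment, calculate each mouse's daily frequency, and compare the groups week by week, with the mouse as the unit of analysis. Then I will confirm the lesion from the cell counts. If recurrent seizures persist in the caspase group while the controls stay quiet, I will report that the ablation produced epilepsy.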